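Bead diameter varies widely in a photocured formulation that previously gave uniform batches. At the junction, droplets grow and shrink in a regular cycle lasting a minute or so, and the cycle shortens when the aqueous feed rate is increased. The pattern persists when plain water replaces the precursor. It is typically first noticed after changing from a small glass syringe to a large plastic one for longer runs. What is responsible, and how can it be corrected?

The cause is almost certainly the aqueous syringe pump's lead screw. Slight eccentricity makes the plunger speed rise and fall once per revolution, so the cycle shortens as the feed rate increases. A wide syringe needs a much slower screw for the same flow, producing long oscillations that the tubing cannot smooth out. A rubber plunger can add sticking and slipping, though that is usually jerkier.

To confirm it, multiply the cycle time by the flow rate and divide by the barrel's cross-sectional area. The result should be constant across feed rates and close to the screw's travel per turn.

1. Return to a small gastight glass syringe, ideally 1 to 2.5 mL, and enter its diameter in the pump. For long runs, refill through a valve or alternate two syringes.
2. Clean and lubricate the screw as the manual directs, and clamp the barrel squarely, since misalignment worsens the ripple.
3. If a large syringe is essential, use glass and raise both flows as far as stable dripping allows. Small dampers do little against a cycle this slow.
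4. For routinely long runs, use a pressure-driven reservoir, which eliminates the screw.

Check the fix with water by measuring droplets over at least five minutes before committing precursor. The formulation itself needs no change.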